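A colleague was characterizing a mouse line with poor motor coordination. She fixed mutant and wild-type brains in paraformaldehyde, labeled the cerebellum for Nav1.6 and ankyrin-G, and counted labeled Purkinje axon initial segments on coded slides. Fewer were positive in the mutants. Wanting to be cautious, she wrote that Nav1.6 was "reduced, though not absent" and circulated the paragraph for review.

Repeat the staining with glyoxal fixation and a well-piloted antibody before keeping even the word "reduced." Paraformaldehyde or a weak antibody can hide channel that is present, and may do so more in one genotype. Coding the slides cannot correct that, and such a deficit can vanish entirely once detection improves.

After a PBS flush, perfuse and postfix overnight with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Select an antibody and dilution that label virtually every wild-type Purkinje initial segment. Co-stain for Kv1.2, which outlines the surrounding pinceau by postnatal day 17 and avoids the clutter of ankyrin-G in the granule layer. Provided both genotypes have pinceaux, report for each mouse the percentage of Kv1.2-identified segments that contain Nav1.6.

Glyoxal's separate benefit is not established, so to explain any disagreement, compare fixatives with the same antibody and landmark. Should the deficit disappear, record sodium currents before declaring the channel functionally normal.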